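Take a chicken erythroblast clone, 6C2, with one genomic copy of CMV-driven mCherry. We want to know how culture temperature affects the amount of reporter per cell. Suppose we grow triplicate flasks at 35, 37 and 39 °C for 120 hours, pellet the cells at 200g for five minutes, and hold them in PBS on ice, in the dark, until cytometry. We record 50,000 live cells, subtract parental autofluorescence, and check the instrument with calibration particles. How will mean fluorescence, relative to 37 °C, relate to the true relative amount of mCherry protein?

Relative mean fluorescence will track the relative amount of mCherry per cell closely. If the 39 °C cultures read 0.8 times the 37 °C value, we can take them to contain about 0.8 times as much reporter.

We might wonder whether temperature changes the light given by each molecule, so that equal amounts of protein look unequal. Fluorescence does depend on temperature, but that effect is rapid and reversible, and it is set by the temperature at the moment of measurement. All our samples sit in the same buffer on ice and pass through the same instrument, so they share whatever effect there is.

To survive that handling, a difference would have to be built into the protein, for example through the fraction of molecules that have formed a chromophore. However, mCherry folds well around 37 °C and matures with a half-time of some tens of minutes, whereas it is long-lived and is diluted by divisions that take most of a day. Roughly 95% of the pool should therefore be mature. Even if a two-degree shift changed the maturation rate by a quarter, the fluorescent fraction would move by only about one percentage point. Once formed, the protein is stable far above 39 °C, and it is insensitive to modest changes in cytoplasmic pH.

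The rest of the design supports a proportional reading. Five days allows several divisions, so little protein remains from before the temperature shift. Subtracting parental autofluorescence removes the background, the particles check that the instrument responds consistently, and 50,000 cells make sampling error negligible beside the variation among flasks.

We therefore divide each background-subtracted mean by the 37 °C mean and report the ratio, with its spread across the triplicates, as relative mCherry per cell.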